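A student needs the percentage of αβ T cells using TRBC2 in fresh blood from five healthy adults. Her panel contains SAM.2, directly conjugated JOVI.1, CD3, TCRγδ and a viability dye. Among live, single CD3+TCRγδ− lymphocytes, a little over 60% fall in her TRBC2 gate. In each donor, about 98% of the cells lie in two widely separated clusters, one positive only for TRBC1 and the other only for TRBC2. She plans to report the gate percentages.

Report the direct counts as planned. The reason follows from how cells reach each quadrant.

Nearly every healthy αβ T cell displays one of the two chains. Ignoring rare double positives, let p be the fraction bearing TRBC2 and s the share of those that the antibody detects. With TRBC1 cleanly resolved, three relations follow.

1. The measured TRBC2+ fraction is sp.
2. The TRBC1+ fraction is 1 − p.
3. The double-negative fraction is p(1 − s).

When staining is dim, as can happen with indirect SAM.2 staining, s may fall to about two thirds, leaving roughly a fifth of all cells double negative. Normalizing to single positives gives sp/(sp + 1 − p), which is still below p. One would then need a better reagent or, for healthy cells with two clean peaks, the TRBC1-negative fraction.

A clone's performance varies between laboratories, so judge it on your own plots. Here the two clusters hold 98% of cells, so p(1 − s) cannot exceed about 0.02 and s is close to 1. No correction is needed, and %TRBC2 = 100 × TRBC2+ αβ T cells / all αβ T cells.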